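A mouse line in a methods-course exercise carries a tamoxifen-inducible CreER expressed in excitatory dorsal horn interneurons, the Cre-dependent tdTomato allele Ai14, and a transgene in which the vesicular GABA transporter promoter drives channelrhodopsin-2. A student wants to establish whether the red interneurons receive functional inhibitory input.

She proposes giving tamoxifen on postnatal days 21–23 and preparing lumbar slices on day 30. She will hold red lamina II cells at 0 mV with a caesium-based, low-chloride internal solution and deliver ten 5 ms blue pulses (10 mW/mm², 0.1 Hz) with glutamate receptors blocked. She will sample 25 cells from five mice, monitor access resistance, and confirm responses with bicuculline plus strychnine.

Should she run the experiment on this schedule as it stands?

The first thing to check is whether seven days after the last tamoxifen dose leaves enough time for expression. Only tdTomato depends on recombination here, and Ai14 is a bright, strongly driven reporter for which a week should be ample to identify somata. Incomplete recombination would give her fewer red cells to choose from without changing their identity. Channelrhodopsin is driven directly by the vesicular GABA transporter promoter, so its accumulation in inhibitory axons does not wait for tamoxifen.

Age and residual drug come next. Both GABAergic and glycinergic transmission operate in the dorsal horn by day 30. Lingering tamoxifen metabolites or continuing maturation might affect response size, but she is asking whether the input exists, which does not require an exact adult amplitude.

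Could something else pass for that input? At 0 mV with low internal chloride, inhibitory currents will be outward, with a driving force of roughly 60 mV or more. Any stray channelrhodopsin in the recorded cell would pass little current so close to its reversal potential, and that current would survive bicuculline plus strychnine. Blocking glutamate receptors removes excitatory relays, while using both inhibitory antagonists covers the GABA and glycine that these terminals can release.

That leaves the chance of missing real input. Pulses of 5 ms at 10 mW/mm² are well within the range that activates channelrhodopsin, ten seconds between them limits depression, and monitoring access resistance will catch failing recordings. Slicing cuts some connections, so the responding fraction will be a lower bound, but 25 cells from five mice is a reasonable sample for showing that the input is present.

Yes, she should run the experiment on the schedule she has proposed.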